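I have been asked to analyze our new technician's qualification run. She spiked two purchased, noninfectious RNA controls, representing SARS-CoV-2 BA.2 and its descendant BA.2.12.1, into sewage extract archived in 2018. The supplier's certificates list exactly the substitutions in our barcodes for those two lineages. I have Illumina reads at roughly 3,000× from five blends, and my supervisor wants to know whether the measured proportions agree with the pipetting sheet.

Most people would run Freyja and read off the two proportions, and I think that is right here.

A parent and child do make me pause. In community sewage, the genomes have picked up mutations beyond their lineage roots, sometimes ones that also mark a neighbor. One barcode per lineage then describes the sample badly, and abundance can land on the wrong relative however deeply we sequence. For that material I would fit haplotypes from the full tree with WEPP and total them afterward.

But the certificates tell me that these molecules match the barcodes, and extract from 2018 contributes no SARS-CoV-2 of its own. There is no unrepresented diversity for a tree search to recover.

I'll trim primers, confirm coverage at the sites separating the controls, and run the ordinary barcode fit with bootstrap intervals. Then I'll plot estimated against intended fractions and look over the blank. If a blend is off, I'll investigate stock concentrations, pipetting, contamination and uneven amplification, which are the things this exercise is meant to catch.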